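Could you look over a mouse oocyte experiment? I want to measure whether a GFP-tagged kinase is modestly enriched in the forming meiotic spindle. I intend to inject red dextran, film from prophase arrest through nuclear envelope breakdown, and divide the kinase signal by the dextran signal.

Your denominator is dextran measured after envelope breakdown. In early C. elegans embryos, dextran concentrates in the spindle region at that stage, so division understates enrichment. If mouse oocytes share this behaviour, which isn't established, you could miss your kinase's signal.

First image a few oocytes containing your dextran and free GFP. Keep the dextran if both spindle-to-cytoplasm ratios settle together near one. Otherwise, try polyethylene glycol under the same test, or divide by the kinase's early oocyte intensity and compare separately with free GFP.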